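Beads that retain a test compound can mislead us in certain protein-binding assays. One example involves inhibitors called molecular tweezers, which can stick to beads intended merely to hold a protein. Real inhibitors then look inactive, possibly because little remains dissolved. Any support with enough surface can change how a compound appears to behave, so we ask users what their samples will touch.

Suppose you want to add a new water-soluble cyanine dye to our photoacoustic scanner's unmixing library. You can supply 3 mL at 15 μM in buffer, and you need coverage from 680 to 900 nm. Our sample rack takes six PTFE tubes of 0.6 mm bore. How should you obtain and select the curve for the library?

Your dilute dye will meet far more wall per volume than in a cuvette, and weak attractions add up over such an area. The tubing could collect dye as the beads collect inhibitor, with the difference that bound dye remains in the beam and contributes its own spectrum.

Aqueous indocyanine green, a relative of your dye, adsorbs to PTFE and seems to aggregate. It appears as a ring, with its peak roughly 20 nm to the red and its bands closer in height. Yours may behave differently, but a distorted entry would bias later unmixing.

Please load your dye, water, and absorbance-matched copper and nickel sulfate in identical tubes, and record cuvette spectra too. Calibrate against copper, then use nickel to verify the calibration. View cross-sections before drawing regions. Rings in every absorber suggest detector bandwidth or reconstruction, whereas a ring only in yours indicates adsorption. In that case, try another tube material. Submit a curve only when the image is filled and the spectrum agrees with the cuvette.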